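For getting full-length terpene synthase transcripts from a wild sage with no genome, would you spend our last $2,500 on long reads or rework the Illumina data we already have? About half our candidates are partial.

I'd buy the long reads, provided you can get intact RNA. Terpene synthases have similar paralogues that short reads often cannot resolve, and their roughly 2 kb transcripts suit PacBio Iso-Seq. One library on a shared run should fit your budget, but get a quote. Use young, trichome-rich leaves and calyces, ideally from the original plant, and reserve about $500 for cloning and Sanger confirmation.

First, spend a few days reassembling with rnaSPAdes and aligning the partials to published Salvia synthases, since some may be pieces of one gene.

If only a handful remain incomplete, or they are so weakly expressed that long reads could miss them, RACE is the better buy. For enzyme assays, candidates missing only the plastid transit peptide may already be usable.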